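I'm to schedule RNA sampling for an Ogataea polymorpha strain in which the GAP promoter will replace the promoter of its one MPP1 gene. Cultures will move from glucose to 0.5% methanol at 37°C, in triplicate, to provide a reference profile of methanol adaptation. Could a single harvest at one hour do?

An activator that is normally induced will now be made in advance, with no surge to follow. That arrangement can start ahead and finish behind, so an early snapshot might lead me to certify an undersupplied strain as normal.

In Komagataella phaffii, one GAP-driven copy of the corresponding activator gives weak target expression and slow methanol growth, and in Candida boidinii it gives no growth. For Ogataea I have only a suspicion, but I can't assume that one copy suffices.

Before fixing a time, I'll pilot one, two and three copies against the native promoter. I'll measure MPP1, alcohol oxidase, DAS and FLD1 transcripts at zero and hourly to four hours, normalised to ACT1 and calibrated to the glucose-grown control. Several days of growth and formaldehyde readings should show which dosage, if any, is adequate. Since extra copies can rescue growth while leaving the concentration response abnormal, I'll ask to take the reference profile from the native strain.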